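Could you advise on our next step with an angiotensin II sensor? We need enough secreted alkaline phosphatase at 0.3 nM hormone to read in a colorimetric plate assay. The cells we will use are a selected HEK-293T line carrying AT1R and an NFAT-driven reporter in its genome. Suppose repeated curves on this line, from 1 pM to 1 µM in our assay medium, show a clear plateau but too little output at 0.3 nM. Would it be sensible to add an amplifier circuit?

Your receptor is already integrated, and the curve would come from the very cells you intend to use. That makes a shortfall at 0.3 nM a sound reason to consider an amplifier.

I would stop you if the curve came from transient co-transfection. In HEK-293T cells with AT1R and a transcriptional reporter, that format gives a half-maximal concentration, or EC50, more than a hundred times that of a receptor-integrated pool. It can prompt people to build circuitry they don't need. Your line already has the benefit of integration, and you are judging it at the concentration that matters.

Work out how much phosphatase activity your plate assay requires and how far the line falls below it. Build the amplified version, or redesign the reporter, with that requirement in mind. Then run full curves on the new and existing cells in the same medium with the same timing, including wells without hormone. Compare their output above background at 0.3 nM. If your present line behaves as you describe, go ahead with the amplifier.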